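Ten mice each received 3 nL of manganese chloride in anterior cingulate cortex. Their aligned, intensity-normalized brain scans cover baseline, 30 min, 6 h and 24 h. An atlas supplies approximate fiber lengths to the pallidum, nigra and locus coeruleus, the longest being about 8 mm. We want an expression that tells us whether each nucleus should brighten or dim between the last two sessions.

Most people would first set peak time equal to length over speed, L/v. That only estimates arrival: 8 mm at 5 mm/h takes 1.6 h.

Afterward, regional manganese M roughly obeys dM/dt = J(t) − kM, with supply J and clearance constant k. For direct targets, J collapses as the cortical deposit empties, making the derivative negative. Hence the distant locus coeruleus should dim. A loaded striatum may keep J above kM in pallidum and nigra, so they should brighten.

This model is heuristic. Confirm source loss, then test each sign using 100 × (S(24 h) − S(6 h))/S(30 min), where S is mean regional intensity.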